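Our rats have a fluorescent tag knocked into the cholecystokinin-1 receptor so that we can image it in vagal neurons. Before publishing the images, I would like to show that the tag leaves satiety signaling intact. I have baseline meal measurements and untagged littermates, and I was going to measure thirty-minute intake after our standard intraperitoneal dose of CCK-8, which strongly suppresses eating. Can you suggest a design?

Start by stepping CCK-8 down threefold at a time in untagged littermates until you find the least that reliably shrinks a meal. Your standard dose could conceal a desensitizing effect of the tag, because enough of even a natural agonist lets a weaker receptor produce full satiety.

Give both genotypes vehicle, your newly found dose and five times that amount. Analyze baseline-normalized intake for a genotype-by-dose interaction. If tagged rats respond poorly to the smaller injection but normally to the larger, their sensitivity is reduced. If both injections work maximally in everyone, dilute further before calling the tag harmless.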